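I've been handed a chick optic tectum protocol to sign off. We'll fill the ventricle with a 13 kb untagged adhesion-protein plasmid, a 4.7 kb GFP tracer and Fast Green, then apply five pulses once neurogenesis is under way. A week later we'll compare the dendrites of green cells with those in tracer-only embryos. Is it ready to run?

What stops me is that tracer and cargo travel separately, and one is nearly three times longer. Electrophoresis through a crowded medium tends to spread such a pair apart, leaving the farthest cells with the short one alone.

If the tectal wall does this, some green neurons will lack the adhesion construct, and I could miss a real phenotype. Mouse cortex shows such a split, probably through mobility: large plasmids favour later-born, superficial neurons, and small ones also label an earlier, deeper group. Tectal migration differs, so I can't borrow that map.

I'll hold off for a pilot. I'll pair the tracer with an equimolar 13 kb red reporter and look for green-only cells concentrated in particular layers, swapping fluorophores to exclude brightness. A length-matched pair should show no such separation. If the split appears, we'll use a tracer padded to 13 kb, checking on an uncut gel that its supercoiling resembles the effector's.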